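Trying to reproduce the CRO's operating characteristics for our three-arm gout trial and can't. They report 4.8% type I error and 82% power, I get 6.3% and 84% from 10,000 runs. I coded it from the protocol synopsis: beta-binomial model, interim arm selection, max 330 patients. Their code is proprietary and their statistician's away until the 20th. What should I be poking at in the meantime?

My best bet is that your decision rule is more lenient than theirs, since both error and power are higher. Your Monte Carlo standard error is only about 0.24 points, though check their run count, because with 1,000 runs theirs would be about 0.7.

I'd check these in order:

- The final threshold may be stricter than the synopsis suggests, to allow for arm selection. Also check that the final analysis pools both stages in both versions.
- They may count futility stops as binding, or allow success at fewer looks. Match the timing and stopping rules.
- You may be counting any false winner while they report error per comparison, or using a different null response rate.
- Their priors or handling of pending outcomes and dropouts may differ.
- If arms are dropped by expected loss, check whether a dropped arm can still win and whether control can be dropped. Either may raise error by freezing a misleading estimate, especially if your first look is earlier than theirs.

The quickest test is to save each run's posterior probabilities and raise the success threshold until your error is 4.8%. If power falls to about 82%, the threshold is a good suspect. Otherwise, change one assumption at a time with the same seeds. To check your own code, run a fixed two-arm version against a standard power calculation.

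Meanwhile, ask the CRO's project manager for the simulation report and statistical analysis plan, which shouldn't require releasing code. If the gap survives, send their statistician your assumptions and a few simulated datasets to compare decisions on.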